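Culturing mouse marrow with the growth factor GM-CSF is meant to supply dendritic cells. I read that the usual one-week harvest suits one kind of progenitor, while another peaks after the second week, probably because it has more stages to cross. So the harvest date helps decide which cells appear productive at all.

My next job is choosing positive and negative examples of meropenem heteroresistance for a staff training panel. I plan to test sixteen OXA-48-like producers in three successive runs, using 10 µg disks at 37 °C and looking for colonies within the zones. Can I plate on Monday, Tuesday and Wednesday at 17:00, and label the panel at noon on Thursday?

My negatives would rest on a deadline made for fast growers, and until slow ones have had their chance I can't distinguish them from nongrowers. Thursday noon is my one-week harvest. I could end up teaching from a "negative" that is merely late.

With these producers, colonies absent at 20 hours can appear by 40. I'll photograph each run at 18–20 hours, log clear zones as undetermined, and reincubate. Unlike fed marrow cultures, my plates get no fresh reagent, so I'll check for drug decay with a susceptible strain and a meropenem–avibactam disk kept just as long. Both zones should remain clear. Labelling moves to Friday at 09:00, when the last run reaches 40 hours.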